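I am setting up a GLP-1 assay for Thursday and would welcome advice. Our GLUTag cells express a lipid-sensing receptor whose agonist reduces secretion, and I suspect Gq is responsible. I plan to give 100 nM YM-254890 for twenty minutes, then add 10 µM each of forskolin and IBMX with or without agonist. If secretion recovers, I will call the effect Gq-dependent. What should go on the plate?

Replace forskolin/IBMX with 300 nM PMA, a phorbol ester. YM-254890 itself suppresses forskolin/IBMX-driven secretion in GLUTag cells, even at your dose, so a real rescue could look like continued inhibition. PMA activates protein kinase C downstream of Gq, and its response is spared.

Plate basal, PMA and PMA-plus-agonist conditions, with and without inhibitor, in receptor and control cells. First confirm that the inhibitor leaves PMA-only secretion intact and that your agonist still inhibits, possibly modestly. Then compare percent inhibition against each group's own PMA-only wells. Weaker inhibition under YM-254890 supports Gq.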